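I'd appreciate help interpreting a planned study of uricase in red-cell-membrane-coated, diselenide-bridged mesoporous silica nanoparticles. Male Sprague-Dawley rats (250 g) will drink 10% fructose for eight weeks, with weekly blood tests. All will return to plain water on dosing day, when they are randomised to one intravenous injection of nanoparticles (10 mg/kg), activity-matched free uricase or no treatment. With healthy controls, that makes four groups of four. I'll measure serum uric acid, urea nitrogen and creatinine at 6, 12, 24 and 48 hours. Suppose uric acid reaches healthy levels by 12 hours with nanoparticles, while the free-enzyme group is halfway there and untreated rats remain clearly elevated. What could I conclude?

Stopping fructose on dosing day could let uric acid fall by itself, especially as rats have their own liver uricase. However, all three fructose groups undergo the same withdrawal. For recovery to explain your result, the untreated rats would also have to be approaching healthy levels at 12 hours, and they remain clearly elevated. Withdrawal may narrow the gaps by 24 or 48 hours, but it cannot account for this early separation.

I would also consider uricase continuing to work in the collected blood. Half an hour of clotting at room temperature could appreciably lower the reading, particularly if the particles keep more enzyme in circulation. That could exaggerate their advantage, although it requires active enzyme to be present in the blood, where it would already have been working for hours. It therefore threatens the exact values more than the ranking. Use prechilled tubes, spin cold and acid-quench promptly for the urate measurement.

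With that handling, you could conclude that one nanoparticle dose brings uric acid to healthy levels by 12 hours and lowers it more at that point than activity-matched free uricase, beyond any effect of fructose withdrawal. Longer circulation or protection of the enzyme would be plausible explanations, though this design does not identify which component is responsible. The later samples will show whether the advantage lasts while untreated rats remain elevated, and any claim of kidney benefit must rest separately on the urea nitrogen and creatinine results.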